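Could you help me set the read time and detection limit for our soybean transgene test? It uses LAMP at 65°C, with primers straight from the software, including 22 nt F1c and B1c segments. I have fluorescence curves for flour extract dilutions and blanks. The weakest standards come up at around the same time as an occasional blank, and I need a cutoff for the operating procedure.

No cutoff will separate overlapping times, so revisit the inner primers first. Shorter F1c and B1c stems often reduce background and still work, probably because they close intramolecularly. Cut both at their 5′ ends to make four pairs of about 17, 15-16, 14 and 12 nt, spanning stem Tm from 57°C to 40°C. Change nothing else. Follow replicate positives and blanks for 90 minutes, choosing by cleanliness and then speed. Only then set your cutoff and detection limit, using about 20 negatives and fresh flour extract dilutions, because trimming's effect on sensitivity is not established.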